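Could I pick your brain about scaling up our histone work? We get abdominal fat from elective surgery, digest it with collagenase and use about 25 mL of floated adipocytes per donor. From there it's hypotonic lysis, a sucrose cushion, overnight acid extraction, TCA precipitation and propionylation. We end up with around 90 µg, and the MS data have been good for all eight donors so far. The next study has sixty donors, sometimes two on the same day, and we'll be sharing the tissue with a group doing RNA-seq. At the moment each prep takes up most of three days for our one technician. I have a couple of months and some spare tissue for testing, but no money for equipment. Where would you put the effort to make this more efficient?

I would put the effort into skipping nuclear isolation, then freezing and batching. In order of priority:

1. Dounce washed, drained adipocytes directly in 0.33 M sulfuric acid, trying one cell volume. Isolating nuclei costs time and histones, and in acid the oil floats off while most nonbasic proteins precipitate. Spin at 250 g for 10 minutes, remove the oil and resuspend the pellet in its supernatant. Rotate for two hours, then clarify at 100,000 g for an hour, both at 4°C. Without an ultracentrifuge, validate your fastest spin.
2. Establish a stopping point, so that surgery no longer dictates your technician's week. Snap freeze two aliquots of clarified extract per donor and store at −80°C. Freezing washed adipocytes shortens collection days further, but recovery needs checking.
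3. Precipitate and propionylate in batches of eight to twelve. Balance study groups across them and include a pooled reference to track drift. Try one hour in TCA, or overnight if it suits the schedule better.
4. Scale down. Even at your current yield, 8 to 10 mL should give about 30 µg, usually ample for MS, though small pellets are easier to lose. Direct extraction may double that or better.

Keep the collagenase digest, since whole fat contains many other cell types.

Test the combined changes against your current method on split tissue from three donors, comparing yield, gel pattern, MS background and modification ratios. If quality suffers, test each change separately. You can fall back on freezing and batching nuclei.

Agree the split with the RNA-seq group now. They should freeze whole tissue immediately, or take adipocytes from your digest if you want matched cells.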